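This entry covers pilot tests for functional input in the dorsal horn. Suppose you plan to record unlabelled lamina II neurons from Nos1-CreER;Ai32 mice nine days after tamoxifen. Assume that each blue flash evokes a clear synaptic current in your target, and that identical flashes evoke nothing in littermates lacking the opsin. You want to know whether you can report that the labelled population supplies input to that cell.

1. Note that the result is positive. Soon after tamoxifen, labelled neurons may fail to fire, which undermines conclusions about missing responses and connection strength. Your claim involves neither.

2. Show the opsin-negative traces beside the response, since they establish that it depends on channelrhodopsin.

3. If you also want to call the connection monosynaptic, confirm it in tetrodotoxin plus 4-aminopyridine, because input can arrive through intervening neurons.

4. Report functional input as planned, without repeating the pilot at three weeks. The light evidently drove enough transmitter release to reveal it.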